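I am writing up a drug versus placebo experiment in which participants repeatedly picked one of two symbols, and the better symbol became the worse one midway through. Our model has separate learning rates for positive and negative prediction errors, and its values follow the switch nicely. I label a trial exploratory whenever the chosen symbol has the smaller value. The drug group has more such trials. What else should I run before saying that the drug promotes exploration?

Find out where those extra choices go. After the switch, the smaller value mostly belongs to the symbol people used to prefer, so a drug that strengthened habit could give the same result. Two learning rates do not settle this, and neither does keeping only late trials, since values can adjust long before habit fades.

Identify each person's old favourite from their choices before the switch. Using pre-choice values afterwards, compute how often they choose old when Q(old) < Q(new), and new when Q(new) < Q(old). State both trial counts. The first rate blends habit with exploration. The second opposes habit, although it rests on few trials and can reflect quick relearning.

Next, score the stable stretch before the switch, which is your cleaner measure. A rise in both phases supports greater randomness. Extra returns to the old symbol alone, especially in runs despite losses, point to habit or slow relearning.

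These checks lack formal validation. Try them on simulated groups differing only in habit or only in randomness, and if they cannot separate the two, present both explanations.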